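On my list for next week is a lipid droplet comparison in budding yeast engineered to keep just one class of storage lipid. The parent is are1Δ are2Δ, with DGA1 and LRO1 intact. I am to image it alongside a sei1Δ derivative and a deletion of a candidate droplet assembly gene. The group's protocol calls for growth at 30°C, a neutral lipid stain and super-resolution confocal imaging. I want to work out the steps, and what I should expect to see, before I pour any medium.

The usual approach is to grow at 30°C and score droplet sizes, and its flaw appears in yeast that store only steryl esters. Their droplets can be so few and small that even seipin loss looks mild, and a relevant gene gets dismissed. Those cells are the ones to grow at 37°C.

Which lipid does my parent keep? Are1 and Are2 make steryl esters, and both are gone. Dga1 and Lro1 remain, so this strain stores triacylglycerol. In triacylglycerol-only yeast, 30°C is adequate for scoring seipin defects, and warming doesn't strengthen them. The group's protocol suits the job.

First, I'll grow overnight precultures of all three strains and inoculate each at OD 0.1 into inositol-free synthetic medium with 20 g/L glucose. I'll shake them at 200 rpm and 30°C for 24 hours, then check viability.

Next, I'll stain with 1 µg/mL BODIPY 493/503 and image every strain with the same settings. I'll separate touching droplets by watershed and measure objects with circularity from 0.8 to 1.0. I also need to look through the rejected objects, because that filter may throw away abnormal clusters.

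Finally, I'll plot the sizes in 0.05 µm bins and compare whole distributions. A mutant with both tiny and supersized droplets could have a perfectly ordinary mean.

I expect the seipin deletion to differ clearly from the parent under these conditions. I can't predict the candidate. If it shows a reproducible shift, I'll report a morphology defect. If it matches the parent while the control is clearly abnormal, I'll report no detectable defect, allowing that something subtler could escape me. Should the control itself look normal, I'll check the strain and the imaging resolution before interpreting anything.

I'll book the 30°C shaker and run the protocol as written.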